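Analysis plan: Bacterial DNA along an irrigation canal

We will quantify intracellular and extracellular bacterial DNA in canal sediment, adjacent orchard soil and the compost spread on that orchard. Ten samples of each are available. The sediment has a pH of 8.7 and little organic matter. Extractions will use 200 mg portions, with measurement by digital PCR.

**Rationale.** Solids present during lysis can remove more DNA than attached cells contribute, even at this load. We expect retaining them to benefit soil and compost, but it could leave sediment recovery under 1%. Because evidence is limited and inconsistent, each matrix will be validated first.

**Pilot.** Replicates will receive distinguishable gram-positive cells, gram-negative cells and free DNA (about 10^7 copies each), then rest for 15 minutes. Sediment will be washed three times in 0.12 M sodium phosphate, pH 8, with acid-washed polyvinylpolypyrrolidone. Soil and compost will receive phosphate-buffered saline washes containing 5 mM EDTA, then 0.125% trypsin followed by inhibitor.

Washes will be cleared (500×g, 10 minutes), pooled and pelleted (10,000×g, 30 minutes) at 4 °C. The supernatant supplies extracellular DNA. Within each matrix, we will bead-beat pellet, solids and their combination in identical buffers.

**Decision.** Percent recovery equals 100 × copies/µL × elution volume ÷ copies added. Where the combination underperforms the pellet, solids will be extracted separately or omitted. We will also report inhibition, crossover between fractions, and native 16S yields and profiles.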